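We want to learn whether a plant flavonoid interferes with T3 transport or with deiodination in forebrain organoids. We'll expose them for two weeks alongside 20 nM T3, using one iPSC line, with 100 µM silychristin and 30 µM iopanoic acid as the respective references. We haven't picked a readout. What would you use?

You have two possible targets feeding one pathway. A measurement at the far end of that pathway can separate them only if they drive it differently, which is easy to assume and may be false.

Here you might expect T3-responsive genes to fall when entry is blocked and rise when breakdown is blocked. In fact, given chronically, both references can raise them above T3 alone. Why remains open, but you could mislabel a transport inhibitor as a deiodinase inhibitor.

Since MCT8 blockade needn't lower expression, analyse the medium by LC-MS/MS. Put six to ten organoids in 4 mL, and collect 72 hours after the last full change. Inhibition appears as less T3 depletion than with T3 alone, measured against organoid-free wells, provided tissue isn't being lost. Then quantify 3,3′-T2 and 3′-T1. If T2 remains around 40% of their total, as with T3 alone or silychristin, suspect transport. If it passes 90%, as with iopanoic acid, suspect deiodination.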